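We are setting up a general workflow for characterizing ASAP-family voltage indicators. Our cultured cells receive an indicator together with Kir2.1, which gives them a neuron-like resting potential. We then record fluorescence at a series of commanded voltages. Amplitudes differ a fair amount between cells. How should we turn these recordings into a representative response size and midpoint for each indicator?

Curves like yours arise from the indicator's own voltage dependence combined with the effect of Kir2.1 on the indicator. The channel probably packs against the sensing domain, although binding is only inferred. It lowers amplitude and moves the midpoint positive despite good clamp. Since the effect depends on channel abundance and can change with one sensor residue, averaging more cells will only give you a more precise biased value.

Record each indicator without the channel, letting the amplifier set the potential, and report those values as its intrinsic properties. Cover −120 to +80 mV, scale fluorescence to its value at −120 mV, and fit individual cells with a Boltzmann function.

To assess your existing data, define ΔF as F(−120) − F(+80) and calculate the fractional loss as 1 − ΔF(with channel)/ΔF(alone). Look for smaller responses in cells with greater inward current density. Suppression that persists with nonconducting Kir2.1-V302M cannot be blamed on current-related clamp error.

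Where the workflow needs a negative resting potential, titrate Kir2.2 against measured voltage. Adopt it once you have confirmed that curves and rankings are largely preserved.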